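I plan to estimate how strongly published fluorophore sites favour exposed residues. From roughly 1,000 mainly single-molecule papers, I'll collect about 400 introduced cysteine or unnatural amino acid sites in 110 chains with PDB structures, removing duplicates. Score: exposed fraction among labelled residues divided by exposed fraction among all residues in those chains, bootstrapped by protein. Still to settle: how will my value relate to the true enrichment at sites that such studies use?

The obvious reading is that my score will estimate the enrichment directly. The numerator samples sites that researchers actually labelled, and the denominator describes the residues available to them in those same chains. I expect a value above one, since people choose positions where a dye can react and is unlikely to disrupt folding. As an illustration, if 80% of labelled sites and 50% of all residues are exposed, the score is 1.6. That background would also cap the score at 2, so I should report both fractions beside the ratio.

What could undo this is that proteins chosen for single-molecule work may be structurally unusual, perhaps more stable, more soluble or more often multidomain than average. Their exposed fraction could then differ from that of proteins generally. This would bias my ratio if I took the labelled sites from these proteins and the background from the whole PDB, or if I claimed that the value applied to every protein. Neither is the case. Both fractions come from the same chains, so unusually open or compact structures are already reflected in the baseline. My question is also about the sites such studies use, which makes their choice of proteins part of the population I want to describe.

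That leaves ordinary sampling error. With 400 sites and an exposed fraction near 0.8, the standard error of the numerator is roughly 0.02, or somewhat more because sites cluster within proteins. Resampling whole proteins and recalculating both fractions each time accounts for that clustering. In the example, the 95% interval would be roughly 1.5 to 1.7.

The obvious reading holds. With one exposure cutoff applied throughout, my value should be close to the true enrichment at published labelling sites in proteins of known structure, within about the bootstrap interval, and it needs no correction for which proteins were studied.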